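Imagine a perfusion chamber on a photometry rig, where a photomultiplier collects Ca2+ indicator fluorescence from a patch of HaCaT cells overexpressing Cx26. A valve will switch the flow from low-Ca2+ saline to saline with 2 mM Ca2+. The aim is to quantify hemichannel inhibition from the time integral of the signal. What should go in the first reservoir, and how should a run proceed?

Fill the first reservoir with 60 µM Ca2+. The reason comes from what the detector adds up.

The photomultiplier pools light from many cells, so its integral above baseline is essentially the sum of their individual areas. Each area is approximately the height of a brief spike times its width, plus the height of a delayed wave times its much greater width. The wave, cresting 2–3 minutes after Ca2+ returns, thus accounts for a large share.

Inhibition is measured as a fall in this total. Choosing 20 µM to open more channels abolishes the wave in this cell line, leaving far less for an inhibitor to remove. Pooling more cells or increasing the gain cannot recover a response that the cells never make.

Each run must therefore preserve the wave and last long enough to include it. Perfuse with 60 µM for 15 minutes at room temperature, log a baseline, switch to 2 mM, and integrate for ten minutes. Repeat on matched coverslips with a validated blocker, and judge test inhibitors against that difference.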